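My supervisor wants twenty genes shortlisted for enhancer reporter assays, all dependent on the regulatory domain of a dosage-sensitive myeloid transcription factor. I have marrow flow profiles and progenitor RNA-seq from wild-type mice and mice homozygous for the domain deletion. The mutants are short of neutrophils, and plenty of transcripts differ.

My ranking could miss real targets if the mutants make two or three times the usual protein, since that surplus might sustain transcription despite the neutrophil shortage. Such compensation is documented only narrowly, so I must check.

The shortlist stays provisional while I start Δ/+ by +/− matings. I will stain a retained epitope in progenitors of equal stage and divide each mutant's geometric mean fluorescence by wild type's, after subtracting null background from both. I will then rank genes against wild type using whichever of Δ/− and Δ/Δ is closer to one, with +/− flagging simple dose effects.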